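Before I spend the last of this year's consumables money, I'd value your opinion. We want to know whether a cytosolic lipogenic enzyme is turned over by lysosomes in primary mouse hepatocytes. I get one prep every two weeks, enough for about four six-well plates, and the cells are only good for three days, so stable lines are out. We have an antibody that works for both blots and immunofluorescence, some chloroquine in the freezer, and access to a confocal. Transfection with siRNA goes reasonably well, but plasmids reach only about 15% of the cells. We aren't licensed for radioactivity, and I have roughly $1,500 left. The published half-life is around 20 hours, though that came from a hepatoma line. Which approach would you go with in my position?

I would follow the endogenous enzyme by blotting after lysosomal inhibition, then confirm with siRNA and imaging. Plasmid reporters reach too few of your cells, and a cycloheximide chase long enough for a 20-hour half-life would be toxic and suppress autophagy.

1. Buy leupeptin, bafilomycin A1 and LC3 and p62 antibodies, borrowing where possible. Allow roughly $900 and hold the rest until you have a result.
2. With the first prep, let cells attach overnight, then compare vehicle, 100 µM leupeptin plus 20 mM ammonium chloride, and 50 nM bafilomycin at 12 and 24 hours. Duplicates in complete and serum-free medium fill your four plates. Keep insulin and glucose constant, since both drive lipogenic expression.
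3. Normalise to total protein, confirm that LC3-II and p62 accumulate, and check viability. Expect a modest effect: with a 20-hour half-life and steady synthesis, even a complete block gives only about 1.4-fold at 12 hours and 1.8-fold at 24.
4. Repeat the best condition in at least two more preps, treating each mouse as one replicate. Check the transcript by qPCR and use time-matched controls, because lipogenic expression drifts in culture.
5. Include coverslips in those repeats and co-stain for LAMP1 after leupeptin. A brief digitonin extraction before fixation removes cytosolic signal that would otherwise hide lysosomal puncta.
6. If the enzyme accumulates, spend the remainder on Atg7 and control siRNAs. Transfect on the day of plating, harvest at about 60 to 72 hours, and confirm reduced LC3 lipidation. If an effective knockdown changes nothing, try LAMP2A-specific siRNA for chaperone-mediated autophagy.

Your chloroquine at 25 to 50 µM makes a free pilot, though it is too nonspecific to stand alone. If changes are too small to measure, the more sensitive fallback is blotting lysosome-enriched liver fractions from leupeptin-treated and control mice, provided your animal protocol covers it. If that is also negative, test the proteasome.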